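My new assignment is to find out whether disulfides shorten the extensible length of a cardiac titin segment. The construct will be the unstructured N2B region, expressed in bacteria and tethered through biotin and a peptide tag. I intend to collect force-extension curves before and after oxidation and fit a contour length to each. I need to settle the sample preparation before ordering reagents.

Oxidizing titin makes me think of folded I65–I70, whose buried cysteines stay largely reduced after days in peroxide. That fragment calls for copper as well. Does mine?

My segment is unstructured, so its cysteines are exposed to solvent. Peroxide alone is an established way to form disulfides in this region. Adding copper would bring a further risk of protein damage to a reaction that already works.

I'll divide the preparation, keep one portion reduced, and clear any reductant from the other before giving it the ordinary peroxide treatment. Both will go through size exclusion before pulling. I must not borrow the TCEP step used to free terminal cysteines for gold attachment, because it would open the exposed bonds I had just made. My tethers need no thiols anyway.

A disulfide takes the loop between its two cysteines out of the stretched path, so I'll compare the contour length distributions and look for a shift toward shorter values. I'm ordering peroxide and going ahead with the standard procedure.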